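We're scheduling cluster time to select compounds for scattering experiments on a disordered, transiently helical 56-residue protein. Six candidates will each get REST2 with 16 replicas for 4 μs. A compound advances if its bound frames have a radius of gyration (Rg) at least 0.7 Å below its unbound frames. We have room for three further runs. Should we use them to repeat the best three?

First look at the yardstick, which each candidate helps to create. A baseline made of what a selection leaves behind can move with that selection, and repeating the procedure may just repeat the offset.

Each compound could take up compact conformations and leave itself an expanded reference. You might then spend beam time on one that doesn't change the protein's size.

Unbound frames can lie about 1 Å above a ligand-free simulation, probably for that reason, and convergence checks needn't reveal it. That alone would clear your threshold.

Give the first spare slot to the protein alone, with the same force field, box, ladder and duration. One such run serves all six if their setups match. Rank by bound Rg minus ligand-free Rg, with blocking errors, and use all frames to estimate the net change at the simulated concentration. Spend the other slots repeating the leaders. Before dropping any compound, compare its joint Rg and helicity distribution with the ligand-free one, as it may enrich compact helical states while leaving mean size alone.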